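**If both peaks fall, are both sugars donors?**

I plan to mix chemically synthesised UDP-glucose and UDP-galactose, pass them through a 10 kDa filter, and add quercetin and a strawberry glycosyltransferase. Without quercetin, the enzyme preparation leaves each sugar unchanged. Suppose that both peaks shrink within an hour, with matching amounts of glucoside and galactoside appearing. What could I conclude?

**Best answer**

You could conclude something firm, once you have asked whether a filter is being trusted to switch off a reaction. Separations can leave a little catalyst behind, and a little goes far in an hour. When such mixtures are made with an epimerase, enough can apparently survive ultrafiltration to turn the rejected isomer into the accepted one. Both peaks then fall, although only one sugar is a substrate.

That requires something to interconvert the sugars. Yours come from chemical synthesis, so there is no epimerase to carry over, and your transferase preparation doesn't interconvert them either.

Run the assay as planned, with the usual control lacking transferase. If each donor's loss matches the gain in its own glycoside, report that the enzyme accepts both.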